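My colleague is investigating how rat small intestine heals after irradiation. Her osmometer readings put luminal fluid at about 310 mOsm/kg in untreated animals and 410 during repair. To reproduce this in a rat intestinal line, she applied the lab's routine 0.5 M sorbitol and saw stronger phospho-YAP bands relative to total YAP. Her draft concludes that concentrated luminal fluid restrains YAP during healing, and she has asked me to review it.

Phospho-YAP can move in opposite directions under mild and severe hyperosmolarity, so this blot cannot support her conclusion. Sorbitol at 0.2 M or above activates LATS and increases phosphorylation. Near 0.1 M, phosphorylation decreases and target genes rise. Her tissue's change is 410 minus 310, or 100 mOsm/kg, similar to that in mouse colon regenerating after dextran sulfate sodium. It calls for about 100 mM sorbitol, and she used five times that.

I recommend adding 222 µL of 1 M sorbitol in medium to 2 mL cultures, with equal plain medium for controls, and lysing at 20 minutes. She should look for reduced phospho-YAP relative to total, and increased Ctgf and Cyr61 transcripts in companion wells. Deleting OXSR1 should eliminate both changes, while NLK knockdown should spare the decrease.

The mild response rests on limited evidence from transformed human lines, and experience elsewhere is mixed. Before rewriting, she should test her rat cells at 0, 0.05, 0.1, 0.2 and 0.4 M, holding time and density constant.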